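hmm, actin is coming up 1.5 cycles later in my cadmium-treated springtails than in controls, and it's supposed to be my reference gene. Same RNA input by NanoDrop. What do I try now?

Cadmium may really be lowering actin, but first check that this roughly threefold gap isn't a difference in usable RNA. Run two or three other candidates, such as EF1 alpha, a ribosomal protein gene and SDHA, on your existing cDNA.

1. If only actin shifts, replace it. Test the candidates across all treatments with geNorm or NormFinder and normalise to the geometric mean of the best two or three.

2. If everything shifts, suspect RNA amount or quality, since NanoDrop also counts DNA and degraded RNA. Treat with DNase, measure by Qubit, check integrity and remake all the cDNA together. Arthropod 28S often splits on heating, so look for smearing rather than trusting the band ratio.

3. If the RNA looks fine, test for inhibition by diluting the cDNA tenfold. It should come up about 3.3 cycles later, and a clearly smaller gap means you should dilute or clean up. An RNA spike added before reverse transcription will reveal inhibition at that step.

If clean, intact RNA still gives no stable reference, the dose may be making the animals generally sick. Try a lower dose or shorter exposure, or normalise to measured RNA input with the spike as a check.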